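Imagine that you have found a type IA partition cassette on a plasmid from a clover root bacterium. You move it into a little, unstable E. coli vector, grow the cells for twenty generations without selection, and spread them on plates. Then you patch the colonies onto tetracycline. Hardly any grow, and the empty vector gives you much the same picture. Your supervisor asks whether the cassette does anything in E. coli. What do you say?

Those counts arise from replication as well as segregation. ParB spreads outward from parS and can silence replication genes, canceling the benefit of partition. So fence it in before you answer. Flank only the cassette with strong, symmetric lac operators, put lacIq on the backbone, and leave out IPTG. Remember the lacIq! Bound repressor makes the fence, and with operators alone you may still lose most of your plasmids. This has not been widely tested, so compare retention with and without lacIq, each against its own empty vector.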